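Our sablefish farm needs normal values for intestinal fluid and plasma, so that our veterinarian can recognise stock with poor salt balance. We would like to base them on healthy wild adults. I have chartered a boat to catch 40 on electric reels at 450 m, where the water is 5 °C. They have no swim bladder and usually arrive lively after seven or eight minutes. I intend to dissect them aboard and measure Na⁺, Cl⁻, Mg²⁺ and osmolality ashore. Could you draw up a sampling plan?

Base your normal values on wild fish that have recovered in tanks. Pulling a fish rapidly upward probably forces seawater into its intestine, even without a swim bladder. Anterior Na⁺, Cl⁻ and osmolality rise while Mg²⁺ is diluted. Sodium can reach several times its resting level, so ranges from deck samples could make healthy stock look abnormal.

1. Put 30 fish straight into aerated seawater at 5 °C. Sample the other ten aboard as a capture-affected comparison.
2. Keep the live fish quiet at 5 °C. The minimum recovery time is unknown, so sample batches at, say, two, four and six weeks, and check that values level off.
3. Do not feed or handle a batch for at least four days beforehand. Record gut contents in all fish, since those sampled aboard may have eaten recently.
4. Draw blood, euthanise, and drain each intestinal segment into its own tube. Remove solids and use identical processing at sea and ashore.
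5. Fit group, segment and their interaction, with fish as a random effect. A fall in Na⁺ along the gut resembles absorption, but suspect seawater entry if it appears only in deck fish.
6. Compare each fish's gut osmolality with its plasma. They should nearly match at rest. An anterior excess of around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, suggests intrusion.
7. Estimate the seawater fraction roughly from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Give your veterinarian the plateau values, including those for plasma, which capture also concentrates. To explore the contribution of stress, chase spare recovered fish through gradually warming water for the length of an ascent, then sample blood and gut fluid. This omits the dragging, and its effect on the gut is untested. Finally, state that your ranges apply at surface pressure, since a real effect of depth remains possible.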